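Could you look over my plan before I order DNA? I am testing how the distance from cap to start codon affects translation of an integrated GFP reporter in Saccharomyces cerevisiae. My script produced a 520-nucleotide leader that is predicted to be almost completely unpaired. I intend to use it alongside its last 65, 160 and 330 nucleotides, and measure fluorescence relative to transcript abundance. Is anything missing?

Avoiding base pairs can load a leader with short cytosine-rich repressive motifs, whose number grows with length and can inflate its apparent cost severalfold. Rerun your script with those motifs and upstream start codons prohibited, junctions included. Banning neighboring cytosines is a simple but untested substitute. Your fragments also have different cap ends, so give them all the same first 45 nucleotides and start codon context, and vary the interior. Tentatively expect your longest leader to halve translation. If it costs far more, replace suspect segments at unchanged length before blaming distance.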